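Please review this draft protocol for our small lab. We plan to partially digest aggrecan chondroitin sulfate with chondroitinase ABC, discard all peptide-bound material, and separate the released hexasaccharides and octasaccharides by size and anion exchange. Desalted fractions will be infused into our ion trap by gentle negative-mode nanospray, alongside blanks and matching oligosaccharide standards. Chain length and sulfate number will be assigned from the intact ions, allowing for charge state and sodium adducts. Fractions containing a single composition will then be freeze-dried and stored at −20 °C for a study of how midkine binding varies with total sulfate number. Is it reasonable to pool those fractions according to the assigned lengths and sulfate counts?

Your pooling depends on whether the assigned composition describes what is actually in each tube, so the first concern is what the digestion releases. Chondroitinase ABC leaves an unsaturated uronic acid at each new nonreducing end, making those products 18 Da lighter than saturated fragments from the original chain ends. Your ion trap can readily distinguish them. Linkage regions could be more troublesome because they can carry phosphate, which has the same nominal mass increment as sulfate. However, they remain attached to peptide and leave with the material you discard, as do aggrecan's keratan sulfate and other protein-linked glycans.

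Size separation and anion exchange may leave neighbouring compositions overlapping, but you are examining the fractions and keeping only those with a single composition. Desalting and allowing for charge state and sodium adducts address the main ways of misreading those spectra.

The more serious possibility is sulfate loss during ionisation, which would make a highly sulfated chain look less sulfated, or a pure fraction look mixed. Gentle negative-mode nanospray is well suited to limiting this, and your matching standards will show whether it occurs under your conditions. Anion-exchange elution also gives independent evidence of charge before the molecules enter the source, while the blanks reveal carryover. Afterwards, freeze-drying and storage at −20 °C should preserve the sulfate esters of these oligosaccharides as their usual neutral salts.

Intact mass will not distinguish 4-sulfation from 6-sulfation or locate sulfates along the chain, so each pool may contain isomers with different affinities for midkine. That would matter if you were trying to identify a binding motif. Your stated variable is total sulfate number, however, and every isomer in a pool shares that number and chain length. The result will describe the average behaviour of aggrecan fragments of each composition.

I see little risk of misclassification for that purpose, and it is reasonable to pool the fractions as planned.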